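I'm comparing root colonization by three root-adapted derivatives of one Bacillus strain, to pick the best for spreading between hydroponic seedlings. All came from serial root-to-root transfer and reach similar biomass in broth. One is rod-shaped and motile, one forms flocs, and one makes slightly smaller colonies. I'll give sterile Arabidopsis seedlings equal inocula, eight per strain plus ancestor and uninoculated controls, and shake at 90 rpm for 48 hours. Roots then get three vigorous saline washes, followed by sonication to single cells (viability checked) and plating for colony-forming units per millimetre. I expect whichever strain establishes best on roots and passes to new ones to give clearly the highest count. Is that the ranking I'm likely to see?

Let's see what would have to hold for the best spreader to top that count. The colonies would have to reflect the cells on the root, and having more cells on that root would have to mean getting more onto the next one.

The counting looks reasonably safe. I'd worry about a floc plating as one colony, but you're sonicating to single cells and checking viability. Similar biomass in broth argues against a large general growth defect, and smaller colonies still count as one each. Flocs could make equal inocula harder to prepare, though over 48 hours I'd expect growth and available root surface to soften modest starting differences.

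Now, does a heavily loaded root make a good donor? It's tempting to think so, because all three came through root-to-root transfer. But that regime rewards a whole cycle of attaching, growing, leaving and attaching again, and a lineage can improve at any of those steps. Your assay supplies the inoculum directly, shakes it into contact with the root, and counts whatever survives three vigorous washes. Nothing ever has to leave one root and settle on another.

So how might your strains fare? The floc former could build a large, firmly held population and win the count while releasing few founders. Or its clumps could wash off, giving a low count even though they would seed a neighbour well. The motile rod could keep a modest population on the root while continually shedding good colonizers, and shaking would mask much of the benefit of swimming. Small colonies tell us little either way. And if all three fill the available surface by 48 hours, they could tie despite spreading very differently. Eight replicates won't help with that, since they only sharpen the measurement of retention.

I therefore wouldn't expect the best spreader to come out clearly highest. It might, but you couldn't recognize that from these counts. I'd keep the assay as your measure of establishment and add a transfer step, placing a colonized donor with a sterile seedling in fresh medium, under the spacing and flow you intend to use. Sample the recipients early, before they are likely to saturate, and choose the strain by their counts per millimetre.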